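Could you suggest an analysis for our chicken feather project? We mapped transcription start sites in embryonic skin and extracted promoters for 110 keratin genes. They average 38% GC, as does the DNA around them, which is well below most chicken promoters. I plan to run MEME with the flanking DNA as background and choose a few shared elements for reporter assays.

Run that search, then repeat it with a background built from all chicken promoters. Your flanks make short AT-rich words look ordinary, so real sites with modest enrichment may go unreported. The broader background can recover them but may lose others, so pool both lists.

Remove recent duplicates first. Search 200 bases upstream, then 500, add Weeder, and repeat with the strongest motif masked, masking an equal length in controls. Scan with all candidates and known matrices.

Now control for composition, correcting each test for the number of motifs. Compare k proximal sites with m in an equal adjacent upstream window (one-sided binomial, k + m trials, probability 0.5). Make 10,000 dinucleotide-preserving shuffles, taking p as the fraction reaching your observed count. Compare conservation inside and outside sites with a one-sided rank-sum test.

Clone elements passing all three first, and plot positions before dropping others, since window tests can miss narrow peaks. Support for this approach comes from one gene family, so check that it recovers any established keratin elements.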